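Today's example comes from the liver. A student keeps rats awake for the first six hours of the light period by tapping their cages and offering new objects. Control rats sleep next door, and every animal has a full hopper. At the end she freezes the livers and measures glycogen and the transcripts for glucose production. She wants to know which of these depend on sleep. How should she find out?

Measure food intake and body weight before interpreting any liver. Subtract spillage from intake. Weigh each rat at collection time on two baseline days and after treatment, then calculate its change from its own baseline mean.

Why bother, with a full hopper? Because staying awake costs energy, and animals don't necessarily eat to cover it. Young male mice can lose about 5% of their weight this way, and a liver responds to hunger whatever its cause. Laboratories get mixed results, and rats may differ, so she must check hers.

If weight falls, pair-feeding is insufficient, since the same ration goes further in a sleeping animal. She should add undisturbed rats fasted over those six hours, adjusting the restriction in a pilot to match the loss and recording whether they sleep. She can also supplement deprived rats, with diet-matched sleepers, and verify that weight holds. Both controls still need validation.

If intake rises, she should match it or remove food from both groups. Extra eating doesn't exclude a deficit.

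Collect everything at one circadian time, without refeeding. Changes separating deprived rats from both fed and fasted sleepers are her best candidates, although handling stress remains uncontrolled.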